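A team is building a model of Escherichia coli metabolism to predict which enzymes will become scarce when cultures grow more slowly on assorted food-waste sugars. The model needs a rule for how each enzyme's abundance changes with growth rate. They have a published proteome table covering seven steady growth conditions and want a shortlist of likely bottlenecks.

A protein's growth slope reflects the errors and conditions of the study that measured it, so even its sign often differs between studies.

Question 1. What does this mean for the shortlist?

Answer. With one table, the model may predict shortages of enzymes that usually become more abundant. The team needs every wild-type, steady-state dataset spanning at least twofold in growth rate, ideally totaling dozens of conditions.

Question 2. Which slopes should enter the model?

Answer. Match gene identifiers and convert to copy fractions. Regress ln(fraction) on growth rate separately in each dataset, using three or more conditions. For enzymes present in most datasets, combine slopes k and standard errors SE as Σ(k/SE²)/Σ(1/SE²), checking that no accidentally tiny SE takes over. These averages suit varied feeds, but not one specific nutrient limitation.

Question 3. Are there enough data?

Answer. Check sign agreement, then rebuild the slopes and shortlist from about 100 random subsets of conditions at each of several sizes. If the shortlist still shifts near full size, treat it as provisional.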